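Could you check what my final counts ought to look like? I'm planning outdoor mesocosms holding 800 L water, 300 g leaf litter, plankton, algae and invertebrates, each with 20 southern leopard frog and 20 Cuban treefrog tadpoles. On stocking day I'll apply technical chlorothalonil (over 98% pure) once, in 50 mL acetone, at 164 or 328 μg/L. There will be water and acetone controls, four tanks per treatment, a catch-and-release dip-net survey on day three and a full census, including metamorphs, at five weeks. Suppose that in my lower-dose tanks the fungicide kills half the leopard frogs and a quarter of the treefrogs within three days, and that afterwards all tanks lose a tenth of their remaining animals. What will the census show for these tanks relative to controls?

Let's start with what the fungicide touches. We need about 131 or 262 mg per tank, which will dissolve in 50 mL of acetone, and both final concentrations are below its water solubility of roughly 0.8 mg/L. Some could precipitate where we pour, and some will stick to litter and walls or degrade. We should therefore mix well and call the doses nominal unless we measure them. That affects which concentration we attach to the deaths, but it cannot change counts based on a kill we have already specified.

Next we have the acetone, at about 0.006% by volume. It can feed microbes, but it is far below lethal levels, and our two controls would reveal an effect. The dip net could injure a few animals or carry traces of fungicide, but every tank gets the same handling, the tadpoles go back, and a few drips into 800 L are negligible. None of this gives us a reason to adjust the assumed losses.

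Now we can count, keeping tanks screened so that climbing metamorphs stay in the census. Both sets of controls go from 20 to 18 of each species, or 36 per tank. At the lower dose, leopard frogs go from 20 to 10 to 9, and treefrogs from 20 to 15 to an average of 13.5. Across four tanks, we expect about 36 leopard frogs and 54 treefrogs, against 72 of each in either control. The shared later loss cancels, leaving leopard frogs at 50% of control numbers, treefrogs at 75%, and both together at 62.5%.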